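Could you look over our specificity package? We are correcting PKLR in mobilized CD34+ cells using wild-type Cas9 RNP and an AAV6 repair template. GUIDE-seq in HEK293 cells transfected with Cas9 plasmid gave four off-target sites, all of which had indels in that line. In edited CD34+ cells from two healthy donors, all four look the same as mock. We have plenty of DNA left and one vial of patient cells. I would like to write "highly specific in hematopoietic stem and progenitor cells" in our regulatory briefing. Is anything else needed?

Most people would start as you did, treating the plasmid-transfected line as the harshest test and following up only its hits. That supports just one statement: those four sites had no detectable indels in your CD34+ cells. Other sites could be edited above your detection limit.

More editing overall in HEK293 does not mean that the same sites are the most susceptible in both systems. Rankings can differ, possibly owing to chromatin, repair and delivery, and GUIDE-seq can overlook uncommon breaks. Even a site with no indels in the line can be edited in primary cells. Here is what I would do before writing that sentence.

1. Put the guide through COSMID or a similar genome-wide search, permitting up to three mismatches in the 19 PAM-proximal bases.
2. Add every prediction to your four sites, regardless of how it behaved in HEK293. Expect a few dozen.
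3. Deep-sequence that whole set in CD34+ cells treated with your clinical nuclease, dose and delivery. This is the step that matters most, and your leftover DNA will do if it matches those conditions. Aim to resolve about a tenth of a percent, using donor-matched mocks for each site's background.
4. Check that faint signals recur in the second donor and, if possible, in the patient cells.
5. If any are real, try high-fidelity Cas9 and measure them again. Make sure that on-target indels, template integration and viability survive the switch. Trimming the guide to 19 nucleotides may not fix every site.
6. In the briefing, give the origin of the candidates, the number examined with each nuclease and your detection limit. Acknowledge that the panel is incomplete and that short amplicons miss large deletions and rearrangements.

The evidence behind this advice is narrow. It establishes neither how common misses are nor that prediction beats GUIDE-seq, so keep both lists and let your own sequencing settle it for this guide.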